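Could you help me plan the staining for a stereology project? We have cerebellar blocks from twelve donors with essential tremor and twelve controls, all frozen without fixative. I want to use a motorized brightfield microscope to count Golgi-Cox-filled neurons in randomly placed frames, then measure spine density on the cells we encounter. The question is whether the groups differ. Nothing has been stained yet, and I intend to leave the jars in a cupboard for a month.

Every cell in your frames will be one in which the stain managed to form a deposit, and in thawed, unfixed human cerebellum that depends heavily on temperature. Your cupboard would give roughly a quarter of the neurons that ice water would. Random sampling cannot recover the invisible ones, and an incubator is no answer, since spines hardly stain at 37 °C. Self-digestion of the warm tissue may be responsible, though that is unproven.

Treat both groups as follows.

1. Thaw the blocks and cut 3 mm slabs.
2. Submerge them in potassium dichromate, potassium chromate and mercuric chloride, each at 1%. This mixture is toxic.
3. Stand the jars in ice water, in the dark. This step matters most, and even a 4 °C refrigerator loses about a fifth of the neurons.
4. Renew the solution on days 1, 8, 15, 22 and 28, and finish on day 30.

The longest visible dendrites will be about 15% shorter than in the cupboard. Your endpoints are cells and spines, so accept that and put all the donors on ice.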